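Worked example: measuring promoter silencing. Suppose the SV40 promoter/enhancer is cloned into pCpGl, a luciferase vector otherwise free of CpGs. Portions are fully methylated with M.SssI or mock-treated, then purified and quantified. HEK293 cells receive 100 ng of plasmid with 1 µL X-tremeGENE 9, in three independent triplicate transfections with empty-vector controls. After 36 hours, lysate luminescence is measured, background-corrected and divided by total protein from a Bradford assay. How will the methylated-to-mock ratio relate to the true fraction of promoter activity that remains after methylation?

Let's start with what we measure. Light per unit protein reflects how much plasmid reaches the cells, how active its promoter is, and how well the rest of the construct produces luciferase. For our ratio to isolate the promoter, the other factors must cancel.

First, could methylation silence something else? In an ordinary vector, M.SssI would also methylate the backbone and luciferase gene, and we would wrongly assign that repression to the promoter. Here all the CpGs lie in the insert, so any methylation effect originates in the SV40 promoter/enhancer.

Next, we might worry about delivery, because Bradford corrects for the amount of cell material but not for transfection efficiency. To mimic twofold silencing, the methylated DNA would need to be delivered half as well consistently. Yet we have the same plasmid, handled in parallel, purified, quantified and given at the same dose with the same reagent. A few methyl groups barely alter its charge or lipid binding, so we expect scatter between transfections with little systematic bias.

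Finally, the SV40 promoter overlaps the viral replication origin. If the plasmid replicated, we could dilute its methylation and change its copy number, distorting the ratio. That requires large T antigen, which HEK293T cells supply but the stated HEK293 cells lack. Without replication, we expect the methylation to be largely retained over 36 hours.

So we can take the background-corrected methylated-to-mock ratio as a fair estimate of the fraction of activity remaining, provided the readings are above background and within the linear range. A ratio of 0.2 would mean that about 20% remains, or about 80% silencing, for the fully methylated SV40 promoter/enhancer on a transiently transfected plasmid in these cells.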